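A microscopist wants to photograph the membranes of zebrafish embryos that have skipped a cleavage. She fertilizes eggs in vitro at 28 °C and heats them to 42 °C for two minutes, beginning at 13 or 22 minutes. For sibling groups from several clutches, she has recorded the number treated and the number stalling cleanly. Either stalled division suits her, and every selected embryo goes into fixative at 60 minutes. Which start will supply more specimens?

Derive the yield by following an egg to the point where it is used. Of N treated eggs, a fraction s stall cleanly, because heat blocks centrosome duplication while DNA replication continues. If these are raised, a fraction m look normal at one day, and a fraction b of those inflate swim bladders. The number of healthy larvae is therefore N × s × m × b.

When larvae are the goal, ranking start times by s can mislead. Later health depends on the stage heated, with tolerance greatest between pronuclear fusion and first prophase, and s does not measure that.

These embryos, however, are fixed at 60 minutes. Each one is already a usable specimen once it has stalled cleanly, so m and b never enter the calculation. The yield reduces to N × s, and the ordinary rule of maximizing stalls is correct.

She should divide clean stalls by eggs treated for each start, compare the fractions within clutches, and take the consistently higher one. If they are similar, convenience can decide. To obtain K specimens, she should treat about K/s eggs.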